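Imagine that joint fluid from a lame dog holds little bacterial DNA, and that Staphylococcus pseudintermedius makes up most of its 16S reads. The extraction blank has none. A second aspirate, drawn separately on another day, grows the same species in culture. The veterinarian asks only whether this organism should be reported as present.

Reads can come from DNA in the specimen or from DNA introduced during processing. With scant template, the second source matters, and its minor members appear in one reaction but not the next. A clean blank is therefore weak evidence by itself. If sequencing were all we had, we would split a blank before PCR, look for a consistent dominant contaminant and compare each taxon with it inside the specimen.

Colonies come about differently. They require living cells, which DNA in an extraction kit or PCR mix cannot supply. The culture here also comes from a separate aspirate, so a one-off mishap with the first tube cannot account for it.

Now combine the two. Stray reagent DNA could produce reads, but would not produce matching growth. An organism in the joint fluid would produce both. This one also dominates the profile, and nobody is asking about the faint taxa beneath it, where sporadic contaminants would cause trouble.

The ordinary reading holds, and no extra blank replicates or abundance cutoffs are needed. Report the organism as present.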